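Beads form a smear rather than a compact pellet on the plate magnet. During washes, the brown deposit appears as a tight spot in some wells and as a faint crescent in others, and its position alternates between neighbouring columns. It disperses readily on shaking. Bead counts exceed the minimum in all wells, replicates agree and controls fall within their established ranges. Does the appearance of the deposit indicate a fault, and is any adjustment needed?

No, this is normal and no adjustment is needed. Adequate bead counts, agreeing replicates and controls within range show that the beads are being retained and washed properly, and easy dispersal argues against aggregation.

The deposit takes its shape from the magnetic field. Many plate separators have bars or posts positioned between wells, so neighbouring columns pull their beads towards opposite sides. Small differences in the position of each well relative to its magnet give a tight spot in one and a crescent in another. There is also very little bead material in a well, so a faint deposit is expected.

Carry on seating the plate firmly, allowing the full separation time in your protocol, typically about a minute, and keeping it on the magnet while removing liquid. If you aspirate by pipette, remember that the side away from the beads changes with the column.

It would only be worth investigating if counts began to fall, particularly in the same wells on successive plates, in which case check plate seating and aspiration position first. A photograph of the present pattern in the SOP will show new operators what to expect.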